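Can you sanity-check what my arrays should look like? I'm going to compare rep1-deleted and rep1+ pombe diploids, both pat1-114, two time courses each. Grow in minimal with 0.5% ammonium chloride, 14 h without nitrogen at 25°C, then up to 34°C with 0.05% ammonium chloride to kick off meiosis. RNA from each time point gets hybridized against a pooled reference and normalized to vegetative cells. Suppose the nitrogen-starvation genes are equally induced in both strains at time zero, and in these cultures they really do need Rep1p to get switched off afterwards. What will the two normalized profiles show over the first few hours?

The two profiles should start equally high and then separate. In rep1+ cells, the nitrogen-starvation transcripts should fall towards vegetative levels over the first few hours. In the deletion, they should stay elevated or decline much more slowly, and both time courses should show that gap.

The normalization preserves this pattern. The pooled reference cancels when you divide by the vegetative value, leaving expression relative to growing cells. A gene induced eightfold, for example, starts at a log2 ratio of 3 in both strains, then heads towards 0 in rep1+ while staying nearer 3 in the mutant.

You might wonder whether the ammonium added at the shift would switch these genes off in both strains anyway. That would need a route to shut-off that bypasses Rep1p, and you've specified that they depend on it in these cultures. Both strains also get the same ammonium and temperature shift, so any shared response won't account for the gap. On a heat map, expect an induced block that fades in rep1+ and persists in the deletion.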